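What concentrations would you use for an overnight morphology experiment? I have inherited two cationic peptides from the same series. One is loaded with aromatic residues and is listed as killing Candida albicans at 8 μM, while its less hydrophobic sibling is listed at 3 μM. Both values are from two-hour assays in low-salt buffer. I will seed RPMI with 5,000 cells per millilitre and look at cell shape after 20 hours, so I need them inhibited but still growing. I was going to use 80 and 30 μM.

Best answer: Titrate each peptide in RPMI at your own inoculum for your 20 hours before fixing either dose. Use twofold dilutions from about 0.4 to 100 μM, find the concentration that cuts XTT reduction by 90%, and begin at a quarter to a half of it.

Your 80 μM is the worry. An aromatic, hydrophobic peptide may tolerate salt well enough that few cells, long exposure and a milder endpoint erase the penalty. Even 8 μM could then stop growth. Its sibling may lose so much activity that full inhibition takes dozens of times the listed value. Retained killing in phosphate-buffered saline is a better guide to which is which than composition.

If you cannot titrate first, try 2 to 4 μM for the aromatic peptide and 24 to 45 μM for the sibling. Those are thinly supported guesses, meant only for dilute cultures like yours. Include a dilution plate on the day, and score shapes only where cells have grown substantially, lag behind controls and mostly have intact membranes.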